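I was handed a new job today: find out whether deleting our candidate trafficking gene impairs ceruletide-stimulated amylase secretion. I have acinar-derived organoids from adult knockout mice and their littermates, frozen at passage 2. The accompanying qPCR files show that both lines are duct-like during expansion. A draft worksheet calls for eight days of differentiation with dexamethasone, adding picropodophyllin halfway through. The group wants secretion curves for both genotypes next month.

My curves will mean little unless the control cells make enough enzyme, so I need to fix the worksheet first. It puts both drugs into days 4–8, when they work against maturation. They are useful as early triggers, but late dexamethasone reduces Amylase and Cpa1 transcripts, and late picropodophyllin reduces Amylase at least. I could end up comparing two immature cultures and missing a real secretion defect.

I will expand both genotypes with EGF, R-spondin1, CHIR-99021, CP-673451 and A83-01, keeping passages low and matched because recovery fades with passaging.

For differentiation I will leave out EGF. I need Advanced DMEM/F12 with B-27, HEPES and GlutaMAX, plus N-acetylcysteine (1 mM), nicotinamide (1 mM), CHIR-99021 (4 µM), DAPT (5 µM), CP-673451 (0.25 µM), and JNK-IN-8, IDE1, DMH1 and tofacitinib (2 µM each).

On days 0 and 2, I will add dexamethasone at 10 µM and picropodophyllin at 0.2 µM. On day 4, both come out with a full medium change. They stay out at the day 6 feed, and I assay on day 8.

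Before committing all my cells, I will pilot this beside base alone and uninterrupted treatment, taking RNA on days 0, 4 and 8. Fkbp5, Tsc22d3 and Sgk1 at the midpoint will tell me whether the dexamethasone is active. I will judge readiness by Amylase and Cpa1, since Krt19 and Mki67 would drop even with the drugs left in. The schedule has only narrow support, so I want to see it hold across our own animals.

Once the controls form grape-like clusters and respond to ceruletide, I can run the curves, expressing release as a fraction of total amylase and treating each mouse as a replicate. Recovery is incomplete at best. If the knockout regains less enzyme expression, I must report that before attributing anything to trafficking.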